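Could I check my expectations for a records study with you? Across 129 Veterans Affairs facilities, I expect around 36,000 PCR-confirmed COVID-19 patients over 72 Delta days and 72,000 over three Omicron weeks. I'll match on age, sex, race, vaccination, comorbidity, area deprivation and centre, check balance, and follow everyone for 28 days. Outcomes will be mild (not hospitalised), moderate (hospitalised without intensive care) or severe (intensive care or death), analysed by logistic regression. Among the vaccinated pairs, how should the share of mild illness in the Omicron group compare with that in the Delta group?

The obvious expectation is a higher share of mild illness with Omicron. It tends to cause less lower-airway disease than Delta, and although it infects vaccinated people more readily, much of their protection against severe illness persists.

Bed shortages could distort that comparison if patients who needed admission were sent home and scored as mild. Your numbers imply about 4 diagnoses per facility per day during Delta and 27 during Omicron. Using rough admission risks of 15% and 7%, and five-day stays, that means about 3 versus 9 occupied beds per facility. This is a real extra load, but modest for hospitals that commonly have around a hundred beds or more. To create a gap that large from equally severe disease, hospitals would have to turn away about half of those needing admission across the system. Local crowding is much more likely to affect a few borderline cases. Anyone sent home who is later admitted or dies within 28 days still counts as moderate or severe, and incidental positives among patients admitted for other reasons push the Omicron mild share down.

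The straightforward expectation therefore holds. Among vaccinated pairs, the Omicron group should have a clearly higher share of mild illness, roughly in the low-to-mid nineties per cent against the mid-to-high eighties for Delta, with fewer moderate and fewer severe outcomes.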